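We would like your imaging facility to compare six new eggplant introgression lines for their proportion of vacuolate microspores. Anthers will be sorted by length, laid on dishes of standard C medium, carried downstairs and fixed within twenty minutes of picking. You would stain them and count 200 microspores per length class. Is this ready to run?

Sharing one medium among unlike lines can underrate those that it suits poorly, much as a standard buffer makes some DNA lesions look resistant to the enzyme APE1. In eggplant culture, genotypes that give only callus on C medium can give embryos on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside.

That requires living anthers to develop on the medium over days to weeks. Yours will be fixed within minutes, so we will be counting stages reached on the plant.

Go ahead with the dishes you have. Label each sample by line and anther length, and we will report which length is richest in vacuolate microspores for each line.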